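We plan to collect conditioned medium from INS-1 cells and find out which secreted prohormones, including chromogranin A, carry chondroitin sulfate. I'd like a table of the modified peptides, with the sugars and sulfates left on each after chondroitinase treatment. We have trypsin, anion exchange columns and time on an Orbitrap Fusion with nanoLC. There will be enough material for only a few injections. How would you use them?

Each identification will come from two successive measurements. The instrument first weighs the intact glycopeptide, then breaks it by HCD. Sulfates are shed extensively in that second event, whereas trimmed chains of 6 to 18 sugars lose them to only a limited extent in positive nanospray on a Fusion. You can therefore get the peptide from fragments and the sulfate total from the precursor in one injection. Switching to negative mode to protect the sulfates would generally give you poor peptide fragmentation.

1. Digest with trypsin, enrich by strong anion exchange and desalt.
2. Add 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate, pH 8.0. Allow 30 seconds for longer chains or three hours for hexasaccharides.
3. Run C18 nanoLC with 0.2% formic acid, spraying at +1.8 kV. Acquire MS1 over m/z 600–2000 at 120,000 resolution. Fragment charges 2+ to 7+ at 30% and 40% HCD, at 30,000 resolution.
4. Search serine for 993.2809 + 379.1115k + 79.9568s Da, including neutral losses, with 5 ppm precursor and 20 ppm fragment tolerances. Here k is the number of disaccharides past the hexasaccharide. Let the sulfate number s reach two for hexasaccharides and k + 3 otherwise. Assign chains above 12 sugars by hand.
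5. Keep spectra showing m/z 362.11 and 214.09, at least three b/y ions, and linker fragments or bare peptide.
6. Take s from the precursor composition within 10 ppm. Deduct phosphate when xylose adds 212.0086 Da to the peptide, as opposed to 211.9991 Da for sulfated xylose.
7. Counts are lower bounds until you test your own source. Overlay precursors separated by 79.9568 Da, and accept the counts if the lighter one is minor or elutes elsewhere.

Save one injection in case it is substantial and coelutes, and repeat with a gentler source. An unchanged share favors a real glycoform, so keep the counts. If the share shrinks, keep the gentler settings and build your table from that run.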